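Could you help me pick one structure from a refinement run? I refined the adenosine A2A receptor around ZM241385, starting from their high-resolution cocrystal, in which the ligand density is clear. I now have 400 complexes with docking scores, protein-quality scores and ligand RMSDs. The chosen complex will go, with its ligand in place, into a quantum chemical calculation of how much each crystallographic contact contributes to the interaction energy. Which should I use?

Most people would first keep the complexes closest to the crystal pose, and here that is right. Such filtering misleads when the pocket will be emptied and used to screen other compounds, because a flipped ligand can leave behind the best screening model. Your calculation keeps the ligand and concerns its observed contacts, so pose fidelity is exactly what you need.

Superpose the pockets, retain complexes within about 1 Å ligand heavy-atom RMSD, and confirm that the crystallographic contacts survive. Take the best-scoring one with sound geometry, and check its protonation states before calculating.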